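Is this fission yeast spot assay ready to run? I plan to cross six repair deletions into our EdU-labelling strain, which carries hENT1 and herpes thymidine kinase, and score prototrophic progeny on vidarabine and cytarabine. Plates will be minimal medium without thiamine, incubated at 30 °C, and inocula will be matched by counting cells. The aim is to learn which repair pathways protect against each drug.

Best answer: People will warn that elongated repair mutants distort optical density, but you are counting cells, so that doesn't apply.

My concern is the reuse of a host equipped for one precursor to test chemically different ones. A precursor must both enter and be processed, and the processing enzymes are choosy. A cell can be full of a compound and remain unharmed because nothing turns it into the active form.

EdU labelling shows that your strain can phosphorylate a thymidine analogue. It doesn't establish that it can do so for analogues of adenosine or deoxycytidine. If it can't, all six deletions may grow well, and you would wrongly rule out their pathways.

In budding yeast, on defined medium without thiamine, adenine, uracil and leucine, resistance to these two drugs lies mainly at the first phosphorylation. Human adenosine kinase (ADK) and deoxycytidine kinase (DCK) together overcome it, with neither hENT1 nor thymidine kinase required. That holds for W303, and is only grounds for suspicion in fission yeast.

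So postpone the crosses. Express ADK and DCK from fission yeast promoters in a parent and a Pol δ proofreading mutant, and compare these with the same two genotypes carrying your labelling genes. Confirm the kinases by blot, titrate from roughly 10–20 μM, and follow growth for five days. Adopt the pair if it separates mutant from parent on both drugs, and combine it with hENT1 if the response is weak despite good expression.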